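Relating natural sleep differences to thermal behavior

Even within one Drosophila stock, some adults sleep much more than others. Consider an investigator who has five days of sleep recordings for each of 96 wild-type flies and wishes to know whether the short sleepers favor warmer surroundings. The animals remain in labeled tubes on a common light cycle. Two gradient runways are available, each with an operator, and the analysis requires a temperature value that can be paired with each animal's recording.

Test each fly alone for three minutes, and take the temperature at its resting place as its preference. An isolated fly settles in roughly that interval. Leaving it for 10–20 minutes, with or without tracking, changes the estimate little.

The traditional 20–30 minutes belongs to group assays. Applied to individuals, it allows only three to five flies per runway in two hours. The investigator must then spend many more days or work from morning to evening. Since preferred temperature rises across the light period, all-day testing adds variation that can obscure a relationship with sleep, or even create one if flies are tested in order of sleep duration.

Begin by fixing a two-hour window in the flies' mid-afternoon, when preference is intermediate. The number of flies per runway is the window length divided by the sum of trial and handling times. Handling of one to two minutes permits 24–30, so two runways complete this experiment in two days. Intermix short and long sleepers throughout.

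Next, prepare aluminum runways about 30 by 2.5 cm, with Fluon on the walls and ceilings. Establish a range of 18–30°C and allow about ten minutes for equilibration. Maintain even lighting, a room temperature near 25°C and 50–65% humidity. Introduce a fly, leave it undisturbed for the three minutes, and measure once where it sits. Any infrared thermometer must first be checked against a contact probe. Retrieve the animal, log the value under its label, and confirm the gradient before continuing.

The evidence for this duration is narrow, and small differences remain possible. Before the main experiment, compare readings at 3, 10 and 20 minutes, beginning with about twelve flies for each, and lengthen the trial only if drift matters relative to the effect sought. Repeat this check for new runways or slow-moving stocks. The short timing should not be transferred to groups.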